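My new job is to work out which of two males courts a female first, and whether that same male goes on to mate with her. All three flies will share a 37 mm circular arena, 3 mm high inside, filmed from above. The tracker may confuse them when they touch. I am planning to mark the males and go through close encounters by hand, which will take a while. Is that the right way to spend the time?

I think it is. The trade I would avoid is lowering the ceiling to 2 mm to reduce swaps, since that changes walking compared with 3 mm, especially in females. These arenas are already 3 mm high, and nothing in my plan takes headroom away.

Could I skip the corrections? Averaging over a video largely tolerates swaps when the flies share one sex, genotype and treatment and only the group's behaviour matters. My question is about particular flies in a mixed group. One exchange of labels could award the mating to the wrong male, and no average would recover the answer.

So I will give the males distinguishable marks, balance the colours across trials, and let them recover before filming. I will use even lighting and a frame rate high enough to follow close contact. After tracking, I will step through every overlap, check the marks before and after it, and repair any exchanged tracks. Only then will I score first courtship and mating, with each trio as one trial. The manual checking stays in the schedule.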